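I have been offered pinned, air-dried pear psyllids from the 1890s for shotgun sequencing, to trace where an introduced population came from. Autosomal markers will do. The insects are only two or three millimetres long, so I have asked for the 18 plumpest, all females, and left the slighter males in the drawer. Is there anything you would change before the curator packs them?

Ask for mostly males. At this scale, how well a body kept seems to matter more than its weight, and plump ones may decompose for longer before they dry. A one-milligram insect can still yield a good genome. Budget for a third to a half of females coming out weak, against a tenth of males: six to nine libraries with your list, or about two with males alone. These are tentative fruit fly figures, and experience elsewhere is mixed. Include a few females from the same series, and compare autosomal quality by sex in a shallow run before committing.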